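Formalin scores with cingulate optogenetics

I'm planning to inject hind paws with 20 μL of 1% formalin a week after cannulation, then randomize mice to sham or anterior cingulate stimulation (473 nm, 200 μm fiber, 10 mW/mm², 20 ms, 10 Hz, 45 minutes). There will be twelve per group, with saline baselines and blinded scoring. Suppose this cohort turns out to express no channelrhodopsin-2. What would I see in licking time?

Let's imagine that we finish with a convincing difference in licking, clean saline baselines and properly blinded scores, although the mice have no channelrhodopsin. Working backwards, we would suspect the light itself, because an unlit sham cannot separate opsin activation from other effects of illumination.

Heating is the obvious candidate, so we put numbers on it. A 200 μm fiber has a face of about 0.031 mm², and 10 mW/mm² at the tip gives about 0.31 mW during each pulse. Pulses of 20 ms at 10 Hz are on for a fifth of the time, so we average about 0.06 mW. Altering firing through heat generally takes at least several tenths of a degree, which needs sustained powers in the milliwatt range. Our rough estimate here is a few hundredths of a degree. The 45 minutes adds little, because conduction and blood flow bring the local temperature to a plateau early on.

We could also imagine mice being distracted by blue flicker leaking from the connector. That would have to compete with a strongly painful stimulus for much of the session, which is unlikely at this power with a covered ferrule and both groups tethered alike. Neither route is a likely source of a false effect, and without the opsin we have no effective way for this light to drive cingulate neurons.

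We should therefore see essentially the same licking time in stimulated and sham mice. Both should show the usual formalin response, with a burst in roughly the first five minutes, a lull, and a second phase from about 15 to 40 minutes, well above saline baselines. That null result would tell us nothing about the cingulate's role in pain, so we would confirm expression histologically before interpreting it.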